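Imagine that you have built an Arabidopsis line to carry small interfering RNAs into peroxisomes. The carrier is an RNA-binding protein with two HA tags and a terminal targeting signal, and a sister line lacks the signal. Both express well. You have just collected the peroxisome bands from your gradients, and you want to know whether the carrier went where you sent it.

You will want to look for an enriched protein band, but that can mislead you. An HA-tagged carrier can deliver efficiently and remain abundant in total extract, yet barely show in peroxisomes, even with its own antibody. So follow the RNA. Across replicates, a known cargo should accumulate in peroxisomes only with the targeting signal, provided both lines contain that RNA and yield comparable marker. Load more peroxisomal protein for the carrier blot than for the marker blot. The evidence is still narrow, so test each fusion, but keep a line whose cargo arrives.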